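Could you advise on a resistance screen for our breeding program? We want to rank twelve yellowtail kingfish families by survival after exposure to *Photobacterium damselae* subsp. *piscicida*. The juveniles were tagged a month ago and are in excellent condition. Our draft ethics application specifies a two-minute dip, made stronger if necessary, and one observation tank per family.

Brief dips cause low, inconsistent mortality in intact kingfish, even at 10⁷ CFU/mL, so stronger dips probably won't separate your families. Request approval to make a 1–2 mm tail cut under anesthesia immediately before dipping. With that opening, losses should climb with concentration. Because this rests on limited evidence, first compare cut and uncut spares across 10⁴–10⁷ CFU/mL, and select a dose killing 60–80%. Spread every family evenly across shared tanks, as transmission to uninjured fish is rare. Your ranking will reflect resistance once bacteria are past the skin.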